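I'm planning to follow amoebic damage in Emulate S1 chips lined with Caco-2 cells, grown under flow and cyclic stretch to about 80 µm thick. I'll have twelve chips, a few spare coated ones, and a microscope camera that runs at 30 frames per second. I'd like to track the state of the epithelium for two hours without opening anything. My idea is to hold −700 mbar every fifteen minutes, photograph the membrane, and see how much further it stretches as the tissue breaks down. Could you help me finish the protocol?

Your photographs would all be taken at steady stretch, which mature Caco-2 epithelium does not detectably alter. The attached layer does make recoil take about half as long again, and that delay shrinks as amoebae damage it. Film the release instead.

1. Confirm that steady strain is linear in pressure, then leave the tubing and pressure settings alone.
2. Focus on the resting membrane, since stretching takes it out of focus and you need the last part of recovery.
3. Hold −700 mbar, about 10% stretch, and release abruptly. Five seconds or more at your frame rate is a reasonable first setting.
4. Track the crosswise spacing d of membrane pores, and calculate strain as |d − d₀|/d₀, where d₀ is the resting spacing.
5. Fit ln(strain) against time. The retardation time τc is −1/slope.

Labs have had mixed results with this effect, so spend four chips on checking it. Time repeated releases, give a sham flush, and time them again. Then add trypsin and remeasure the same spots an hour later, with the cells flushed out. Put a coated cell-free chip through the same sequence.

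If removing cells makes no difference beyond the scatter, or if the sham or the cell-free chip shifts similarly, follow the infection with permeability and junction imaging.

If only cell removal shortens τc, compare it with one of those assays across graded amoebic damage. The delay probably reports how well the tissue is linked together, although it could follow the amount of material still attached. Should the readings disagree, stay with the standard assay.

Should they agree, record τc every fifteen minutes as your contact-free indicator. Run an untreated chip alongside, which should hold steady over your two hours, and finish by trypsinizing each chip to obtain its own baseline.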